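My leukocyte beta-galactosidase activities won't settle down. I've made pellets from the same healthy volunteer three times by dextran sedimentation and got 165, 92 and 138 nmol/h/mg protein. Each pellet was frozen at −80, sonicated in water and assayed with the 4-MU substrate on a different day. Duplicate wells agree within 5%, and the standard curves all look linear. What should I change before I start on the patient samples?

I'd first clean up the pellets. Dextran leaves variable numbers of red cells, whose haemoglobin inflates the protein and quenches fluorescence. Lyse in cold water for 30 seconds, restore isotonicity with an equal volume of 1.8% saline, and repeat if still red. Wash twice in saline and count before freezing, so you can also express activity per leukocyte.

Your design also confounds preparation with assay day, and duplicates test neither. Assay three preparations together, then identical frozen aliquots on three days. If preparations differ, check pellet colour and the differential, since cell mix matters too. Use a cytospin or flow for that, because isolated neutrophils lose myeloperoxidase and can read as monocytes on peroxidase-based analysers. If days differ, check substrate dissolution, pH, temperature and timing, which 4-MU standards won't reveal.

Sonicate briefly on ice and assay promptly, as the enzyme is labile in water. Before starting patients, aim for a between-run CV around 10%, and include a pooled control and hexosaminidase as a reference enzyme.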